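Dear colleague,

What is an examination worth if it shares the candidate's misconception? A network taught to estimate dye proportions from artificially added signals can excel on further artificial examples and fail on real mixtures. It probably exploits fine spectral details that real mixing alters. Any check built on the same premise as the thing it checks will tend to approve it.

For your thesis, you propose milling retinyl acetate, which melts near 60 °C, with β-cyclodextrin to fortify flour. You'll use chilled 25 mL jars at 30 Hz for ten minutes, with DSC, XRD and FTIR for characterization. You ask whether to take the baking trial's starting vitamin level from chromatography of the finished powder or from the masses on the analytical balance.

The balance figure would be backed only by tests with a common premise, so their agreement offers little safety. As the artificial examples assume that signals simply add, your reading of these traces assumes that the molecule survives. Chromatography is your real mixture, able to contradict that premise. Without it, vitamin lost in the mill would be blamed on the oven.

Take the chromatographic value. Lipoic acid, similarly low-melting and fragile, can lose about 40% in brief, cooled milling with a cyclodextrin, while all three techniques suggest complexation. Heat and shear at impacts are the probable cause. Whether your vitamin suffers likewise needs measuring. Before interpreting the traces, assay several fresh portions by HPLC beside an unmilled blend. If recovery is low, lengthen the extraction and assay rinses of the jar and balls. Fortify according to measured loading, and if losses are substantial, compare freeze-dried and spray-dried preparations by the same assay.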